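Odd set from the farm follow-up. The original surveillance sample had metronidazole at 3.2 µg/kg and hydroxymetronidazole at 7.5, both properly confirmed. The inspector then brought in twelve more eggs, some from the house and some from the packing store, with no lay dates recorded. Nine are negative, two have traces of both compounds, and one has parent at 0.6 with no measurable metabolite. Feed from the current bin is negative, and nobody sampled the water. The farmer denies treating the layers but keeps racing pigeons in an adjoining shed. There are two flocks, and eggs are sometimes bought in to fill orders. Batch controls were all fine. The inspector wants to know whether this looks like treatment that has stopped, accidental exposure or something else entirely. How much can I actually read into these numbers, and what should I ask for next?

My best bet is a recent exposure that has ended or reached only some birds, with pigeon medication the leading source, since nitroimidazoles are widely used for canker. The numbers can't separate deliberate from accidental exposure, or yet show that the eggs came from his hens.

The original result is strong evidence that a hen took in metronidazole, because more metabolite than parent is the usual pattern in eggs. The two traces fit declining residues or low exposure, but undated eggs of mixed origin give no timeline. Residues largely clear within a week or two, so the nine negatives and the current feed say little about earlier treatment. Both compounds also break down in refrigerated eggs, so any kept for weeks may have started much higher, or turned negative.

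I wouldn't build on the parent-only egg. The metabolite may simply be below its detection limit, particularly as it can fade faster than the parent in the fridge, although very recent exposure or contamination is possible. Re-extract it with a blank and a low metabolite spike, and check what was injected before it.

I'd ask for these, preferably on a prompt, unannounced visit.

1. Establish where each of the three positive eggs was collected, and how long and at what temperature all twelve were kept, including in your lab. Trace the original through stamps, packing records and invoices. Positives confined to the store would point to older or bought-in eggs.
2. Collect about twelve fresh eggs per flock, labelled by house and date, and repeat after one and two weeks. Sample bought-in stock separately, and analyse eggs individually. Homogenise each on arrival and freeze at −20 °C, so that storage losses don't distort the trend.
3. Sample header tanks, drinker ends, pigeon drinkers, shared mixing containers and any older feed, keeping everything cold and dark.
4. Inspect the pigeon medicines, purchase records and dosing dates, and ask about shared plumbing. Test the products, as labels can be unreliable.
5. Take dust and droppings from each shed, plus hen feathers if you can test them, since these retain residues much longer.

Falling levels in one flock would support exposure that has stopped, while persistent traces suggest a continuing source. Clean flocks with positive bought-in stock would implicate the supplier. Whatever the route, the original finding stands, as metronidazole is prohibited in laying hens.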